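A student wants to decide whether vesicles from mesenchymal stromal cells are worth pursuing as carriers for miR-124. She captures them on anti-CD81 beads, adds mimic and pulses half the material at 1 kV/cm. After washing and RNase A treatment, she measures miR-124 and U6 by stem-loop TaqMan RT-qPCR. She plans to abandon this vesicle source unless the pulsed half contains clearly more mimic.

**1. Could her rule reject a useful carrier?**

Yes. Mimic clings to antibody beads, and enough survives cleanup to conceal loading. If L is loaded cargo and B is background, she measures approximately (L + B)/B, which approaches one whenever B is large. Stronger digestion removes little more, and additional washes sacrifice vesicles.

**2. How should she run the experiment?**

The essential change is to block before adding cargo. She should suspend the washed vesicle-beads in half the final electroporation buffer volume with 25 µg/mL poly(A) RNA for 5 minutes at room temperature. Leaving the carrier in, she adds the remaining buffer and mimic to 10 ng/µL.

After testing buffer for arcing, she compares no pulse with short pulses at 1 and 3 kV/cm, or 200 and 600 V in 0.2 cm cuvettes. The higher field is likely to load more.

She moves samples promptly into 5 mM EDTA to limit aggregation and ices them for 45 minutes. She washes once on the magnet with 200 µg/mL RNase A in Tris-EDTA, then rotates them in fresh RNase solution for 20 minutes at room temperature. Freezing in that solution for three days at −20 °C reduces background further but may halve U6, so she should first compare fresh and frozen portions.

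**3. What would justify continuing?**

Using samples blocked and stored alike, she divides E_miR-124^ΔCt_miR-124 by E_U6^ΔCt_U6. Here E is amplification per cycle, and ΔCt is unpulsed minus pulsed. This enrichment should grow with field, and blocking should reduce the unpulsed signal. Both need confirming because the settings derive from one cell line, bead type and cargo.

Vesicle-free beads, normalised to a spike-in, give a high estimate of adsorption. Detergent plus nuclease helps distinguish enclosed RNA from resistant aggregates. Passing these checks supports loading, but elution and functional delivery still need testing.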